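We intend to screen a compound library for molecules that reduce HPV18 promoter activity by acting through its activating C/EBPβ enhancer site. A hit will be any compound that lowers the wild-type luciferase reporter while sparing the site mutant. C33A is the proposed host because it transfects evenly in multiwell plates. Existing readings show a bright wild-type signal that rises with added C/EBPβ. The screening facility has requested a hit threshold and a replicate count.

Both decisions will wait until the host shows a gap between untreated wild type and mutant, since that gap is all a site-specific inhibitor can remove. In C33A we expect almost none, possibly owing to deficient BRM and BRG1, so even a perfect inhibitor could be missed. Stimulation by added C/EBPβ may be indirect and will not qualify the line.

Because findings differ among laboratories, we will verify this locally. Both reporters and an established activating-site mutant will be titrated in C33A and HeLa at 25 to 200 ng per well in 96-well plates, against a fixed normalizer. Areas under the normalized curves will be divided by the wild-type area within each line.

Screening will proceed only in a host with a clear gap, probably HeLa. If the mutant retains a quarter of the activity there, blocking half the site's contribution leaves about 63%, our provisional threshold. Confirmation will use n = 8(s/d)² + 2 independent experiments, where s is that host's pilot standard deviation of log2 ratios and d is the log2 effect sought.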